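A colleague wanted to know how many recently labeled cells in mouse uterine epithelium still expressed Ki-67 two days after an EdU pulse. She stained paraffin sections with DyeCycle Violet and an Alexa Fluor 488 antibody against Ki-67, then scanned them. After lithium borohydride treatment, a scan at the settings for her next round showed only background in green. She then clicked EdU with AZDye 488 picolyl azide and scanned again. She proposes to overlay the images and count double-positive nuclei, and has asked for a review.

The thing to establish when EdU and an antibody share a channel is which was imaged first. Once AZDye 488 has been clicked onto EdU, it stays bright through repeated borohydride treatments, and any green marker photographed afterward appears positive in the labeled nuclei. Her Ki-67 image, however, was taken before the click, when the EdU carried no dye. The intervening scan also shows that the antibody signal was gone before EdU was recorded. Borohydride exposure does not noticeably hinder a subsequent click, so both images can be taken at face value.

She should go ahead with her analysis as follows.

1. Register the Ki-67 and EdU scans on DyeCycle Violet, which persists between rounds. Inspect several fields to see that individual nuclei line up.
2. Outline the epithelium, leaving out folds and any areas that lifted or lost focus in either scan.
3. Segment nuclei on the DNA image, so that inclusion does not depend on either marker.
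4. Measure Ki-67 in the first scan and EdU in the final scan using the same outlines, subtracting the background of each image.
5. Set a threshold for each signal from the lab's usual negative controls, and apply it consistently to sections stained and imaged together.
6. Divide the number of nuclei positive for both signals by the total number positive for EdU. This gives the fraction of labeled cells with detectable Ki-67.
7. Calculate one value per mouse and summarize across animals. State the two-day interval and the thresholds, since timing and staining sensitivity both influence the answer.

The existing scans are sufficient, and she has no reason to move Ki-67 to another channel or use more sections. If the overlap turns out to be high, she can report it as Ki-67 expression in EdU-labeled cells.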